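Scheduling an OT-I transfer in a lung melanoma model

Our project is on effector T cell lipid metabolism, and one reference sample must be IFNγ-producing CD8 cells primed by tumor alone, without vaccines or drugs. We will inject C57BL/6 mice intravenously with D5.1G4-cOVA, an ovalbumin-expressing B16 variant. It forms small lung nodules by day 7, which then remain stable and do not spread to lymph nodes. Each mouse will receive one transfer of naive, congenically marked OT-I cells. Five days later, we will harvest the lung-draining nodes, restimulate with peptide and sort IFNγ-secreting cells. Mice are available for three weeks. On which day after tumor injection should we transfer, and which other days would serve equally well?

I am tempted to wait for nodules and treat every day from 7 to 16 as equivalent, since the tumor stays the same size. But a five-day OT-I readout comes from immunization and infection settings, where naive cells meet abundant antigen on activated dendritic cells. I need to know when an untreated tumor supplies both.

Just after intravenous injection, many tumor cells lodge in the lung and die. That delivers a pulse of ovalbumin along with signals of cell damage, and migrating dendritic cells should carry it to the draining nodes over the next few days. The ovalbumin is cytoplasmic, so this release of cellular material matters for cross-presentation.

Small, stable nodules offer neither guarantee. They may shed little antigen, and the dendritic cells presenting it may be poorly activated. OT-I cells are sensitive enough that they could still divide, yet acquire little capacity to make IFNγ. The absence of nodal spread removes one source of defective priming, direct presentation by tumor cells in the node, but does not restore the missing activation signals. Stable size therefore tells me little about whether priming remains effective, and a brief peptide restimulation will not repair incomplete differentiation.

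Could early transfer be too early? Priming needs antigen rather than visible nodules, and the sample only has to be tumor-primed, which injected tumor cells satisfy. Five days allows effector differentiation, and although some cells will have left the node, the congenic marker and secretion sort will recover those remaining. Early transfer also precedes most competition from the host's own response.

I will transfer on day 2 and harvest on day 7. Days 1 and 3 should serve about equally well. I would not count day 7 onward as equivalent, because those transfers risk yielding divided cells with little IFNγ, although results on this are mixed across labs. I am fairly confident in the early window, though less sure of its exact end.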